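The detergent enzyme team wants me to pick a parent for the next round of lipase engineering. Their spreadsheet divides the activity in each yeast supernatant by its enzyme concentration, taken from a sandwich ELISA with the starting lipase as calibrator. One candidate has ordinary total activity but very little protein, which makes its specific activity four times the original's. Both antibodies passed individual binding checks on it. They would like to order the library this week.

This candidate wins entirely on its denominator. If the assay sees only a quarter of it, an ordinary enzyme looks four times better. Individual binding checks can't exclude that, since the detector has to recognize captured lipase, whose shape may differ.

I'll hold the order and purify the candidate and the original from our yeast. With concentrations assigned by A280, each becomes the standard for its own supernatant, diluted in blank broth on the same plate. Then I'll recompute activity per milligram. If purification stalls, stained-gel densitometry can supply an antibody-independent denominator.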